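Preparation is a stimulus, and living material answers it. Cut a piece of chick retina with sharp corners, and you tend to launch a wave of depolarisation, probably through slight injury. It can dampen light responses across the entire piece before you record anything.

Or simply replate MC3T3-E1 bone precursor cells. For several hours they splice Xbp1 RNA, a stress signal, possibly because spreading stretches their membranes. Treat them that afternoon and your baseline is already raised. In each case, you have lost the resting state by getting ready to measure it.

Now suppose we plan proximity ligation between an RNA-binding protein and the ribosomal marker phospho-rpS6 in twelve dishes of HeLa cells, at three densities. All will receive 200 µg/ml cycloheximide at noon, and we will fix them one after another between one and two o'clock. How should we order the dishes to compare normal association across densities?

Look first at what the cells experience while they queue. The inhibitor is our cut or our replating, and they have at least an hour to react. That exposure can sharply reduce the dots, and it induces eIF2α phosphorylation, a sign that initiation has stopped. It probably changes the very state we wanted. Randomising would only distribute the loss, and real differences between densities could vanish.

Unlike replated cells, these should not be left to settle. A stronger block need not retain a regulator on ribosomes, and emetine can lose signal too. Stagger the additions so that every dish gets 100 µg/ml cycloheximide for 15 minutes at 37 °C, then prompt fixation. Since the evidence comes from one protein, confirm vehicle-level dots and baseline phospho-eIF2α at each density. Then randomise the order.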